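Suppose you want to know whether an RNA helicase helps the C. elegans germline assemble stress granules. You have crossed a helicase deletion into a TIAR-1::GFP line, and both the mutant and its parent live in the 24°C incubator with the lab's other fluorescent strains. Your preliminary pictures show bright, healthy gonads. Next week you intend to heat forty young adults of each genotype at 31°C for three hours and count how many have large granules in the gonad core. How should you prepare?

Grow both strains at 20°C from the moment they hatch. We keep germline reporters warm to discourage silencing, but a worm raised at 24°C hardly ever makes large core granules when heated. Your parental strain would drop from roughly nine responders in ten to fewer than one, leaving almost no room to see a helicase defect. And you would get little warning, because oocyte granules still appear and an hsp-16.2 reporter still switches on.

So plate fresh larvae at 20°C, keep them fed, pick mid-L4s, and give them another 18–20 hours there. Don't count on a short cooling period to rescue your existing adults. If the GFP fades, use a knock-in or stain for CGH-1. Submerge sealed, seeded plates for your three hours at 31°C, leave controls at 20°C, and image straight away, scoring cores and oocytes separately.

The mechanism is unknown, and the evidence is limited to one laboratory and one heat regimen. You can check it yourselves by heating a plate of warm-grown parental worms alongside the rest.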